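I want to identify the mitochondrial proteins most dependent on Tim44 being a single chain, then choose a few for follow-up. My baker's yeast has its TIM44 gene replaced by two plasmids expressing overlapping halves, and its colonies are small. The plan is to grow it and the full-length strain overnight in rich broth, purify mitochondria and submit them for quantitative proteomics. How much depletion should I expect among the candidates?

I could see less depletion than the split really causes. I had been counting on essentiality to preserve the strain, but survival only demands Tim44 activity. Full-length protein can be back after one night without selection, and it could make my slow strain look healthier. I cannot predict a fold change from such a culture, and I might drop good candidates because they appear unaffected.

Recombination through the overlap is one possible source, and overgrowth by a few cells carrying the wild-type gene is another. I do not need to decide between them, because a blot detects the intact protein either way.

I will select for both markers from the maintenance plate through the last flask, use glucose at 30°C and collect log-phase cells. That combination gives mitochondria with no detectable full-length protein, with selection the likely but unproven reason. The comparison strain gets the same conditions.

Before submission, I will run an aliquot of every preparation beside a full-length control and probe for both halves and intact Tim44. Any split sample containing the whole protein goes in the bin.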